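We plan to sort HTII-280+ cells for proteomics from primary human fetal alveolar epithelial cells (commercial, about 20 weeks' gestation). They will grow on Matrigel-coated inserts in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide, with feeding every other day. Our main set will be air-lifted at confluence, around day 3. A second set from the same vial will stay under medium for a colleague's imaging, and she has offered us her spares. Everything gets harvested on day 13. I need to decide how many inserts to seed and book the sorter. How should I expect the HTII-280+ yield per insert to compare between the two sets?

Should air-lifting raise the yield? The usual expectation is that air promotes alveolar maturation. But HTII-280 marks an apical feature of type 2 cells, and the count depends on keeping that identity while the cells multiply. Maturation in general does not guarantee either.

What else changes on day 3? The lifted cells lose their apical medium. For ten days, they receive everything from below, through the membrane and Matrigel. The submerged cells keep a second reservoir of CHIR99021, FGFs and inhibitors. Wnt and FGF signalling support distal progenitor and type 2 identity, so the imaging set may be getting the stronger maintenance treatment. Basal feeding should still deliver these factors, but feeding every other day leaves time for depletion.

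Is submersion a handicap for these cells? I doubt it. At 20 weeks, the lung is filled with liquid and has low oxygen. Related cocktails maintain fetal distal cells in fully submerged organoids. Air brings more oxygen and evaporation, which could stress them or push them away from that state.

Could something else dominate? The shared vial removes donor differences, and the coating and harvest day match. Both sets reach confluence before they diverge, so I expect the positive fraction to matter more than total cell number. Dissociation could affect recovery, but I see no clear direction for that.

I therefore expect the submerged inserts to yield at least as many HTII-280+ cells, and probably more. The air-lifted yield could be much lower. I am moderately sure of the direction and cannot give a reliable ratio.

I would seed a full submerged set for your own sort rather than rely on spares, keeping the conditions separate for proteomics. Count positive cells from one insert of each around day 10, then use that to confirm the length of your day 13 sorter booking.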